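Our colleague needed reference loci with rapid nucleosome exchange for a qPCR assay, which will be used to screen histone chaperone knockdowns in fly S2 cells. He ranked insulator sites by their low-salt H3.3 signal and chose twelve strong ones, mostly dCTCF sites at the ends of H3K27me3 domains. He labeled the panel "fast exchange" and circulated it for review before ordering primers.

The panel should be reselected, because it may represent slow exchange. H3.3 and turnover usually agree, but at dCTCF-bound domain ends, H3.3 peaks where metabolic labeling of new histones is lower than nearby. The screen could therefore start from a reversed baseline. GAGA factor sites, where both measures rise, are better candidates. These patterns are averages from one cell line and guarantee nothing about a single locus, so he should keep only candidates whose CATCH-IT labeling in S2 cells exceeds their flanks after allowing for nucleosome occupancy.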